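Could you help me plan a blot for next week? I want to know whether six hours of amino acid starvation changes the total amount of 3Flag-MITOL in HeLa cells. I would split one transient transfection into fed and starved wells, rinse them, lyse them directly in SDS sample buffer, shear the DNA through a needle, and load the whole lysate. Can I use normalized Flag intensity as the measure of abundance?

Yes, ordinary densitometry suits this experiment. MITOL needs special care when transfected HeLa cells are needle-homogenized without detergent and then centrifuged, because a substantial amount stays in the cytosolic fraction and a pellet-only blot misses it. Your cells go straight into SDS and no fraction is separated or discarded. The needle merely reduces viscosity, and the lane samples MITOL from every compartment.

1. Seed matched wells from the same transfection, as you propose, so that both treatments start with comparable expression.
2. Harvest fed and starved wells together in equal volumes of sample buffer, and shear and warm every lysate identically.
3. Run the samples on one gel, with a short dilution series to confirm that the Flag signal is in the linear range.
4. Divide each Flag band by the total protein stain for its lane, then divide the starved value by its matched fed value.
5. Repeat with independent transfections to estimate the variation.

Go ahead with the whole-cell lysates and report that ratio as the change in total 3Flag-MITOL.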